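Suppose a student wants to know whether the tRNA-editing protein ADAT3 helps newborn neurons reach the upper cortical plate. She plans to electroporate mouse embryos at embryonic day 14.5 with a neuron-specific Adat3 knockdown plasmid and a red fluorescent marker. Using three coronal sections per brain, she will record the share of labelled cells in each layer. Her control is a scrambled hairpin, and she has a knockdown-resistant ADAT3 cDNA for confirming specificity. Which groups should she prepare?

A quick test with the resistant cDNA alone would wrongly suggest that her hairpin acts off-target. Adat3 knockdown leaves about a fifth fewer neurons in the upper cortical plate, and adding back ADAT3 does not correct this. Adding it together with active ADAT2, its obligate partner, restores positioning. The defect is on-target and comes from lost catalytic activity. The likeliest reason the single subunit fails is that it finds too little ADAT2 to rebuild enough enzyme.

The essential group therefore receives the knockdown and both subunits, under neuronal promoters. Beside it belong the scrambled control and knockdown with empty vector, ADAT3 alone or ADAT2 alone. ADAT2 and the pair should also be expressed without knockdown to reveal overexpression effects.

Dose matters. With ADAT2 present, a DCX-promoter ADAT3 plasmid rescues fully at 0.75 µg/µl but only partly at 0.5 µg/µl, so she should titrate her construct alongside the partner. Brains are collected four days later, because delayed neurons can catch up after birth.

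She should obtain an ADAT2 plasmid before booking surgery and judge specificity from the two-subunit group.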